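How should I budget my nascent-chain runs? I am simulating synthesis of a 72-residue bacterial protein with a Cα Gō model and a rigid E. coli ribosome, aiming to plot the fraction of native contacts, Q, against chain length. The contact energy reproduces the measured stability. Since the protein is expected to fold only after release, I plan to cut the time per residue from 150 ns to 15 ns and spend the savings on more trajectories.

Accept 15 ns only if it reproduces the profile at 150 ns, and verify 150 against 1,500 if it does not. Use roughly 40 independent runs each, comparing mean Q and its error bars length by length. Choose the shortest interval that matches its tenfold slower partner.

Even a protein that folds after release must travel down the tunnel during synthesis. Outpace that movement and Q can come out too high, probably because residues pile up. Extra trajectories cannot remove that bias. The crowding explanation is inferred, and no universal safe interval is known.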